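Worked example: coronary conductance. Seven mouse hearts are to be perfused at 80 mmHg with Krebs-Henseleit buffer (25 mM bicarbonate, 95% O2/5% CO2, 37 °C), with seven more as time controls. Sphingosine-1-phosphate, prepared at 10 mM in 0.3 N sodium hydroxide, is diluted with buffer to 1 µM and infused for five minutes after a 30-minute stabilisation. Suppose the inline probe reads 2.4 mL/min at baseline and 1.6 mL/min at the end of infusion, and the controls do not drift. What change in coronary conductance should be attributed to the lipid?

Conductance is flow divided by perfusion pressure, so at constant pressure its fractional change equals that of flow. For the attribution to be wrong despite stable time controls, something other than the lipid would have to accompany the infusion.

The obvious candidate is sodium hydroxide, which untreated controls do not receive. However, going from 10 mM to 1 µM is a 10,000-fold dilution, leaving 30 µM hydroxide. Against 25 mM bicarbonate and about 1.2 mM dissolved CO2, this raises pH by roughly 0.01 unit, even before regassing. Losing a third of coronary flow would require an alkalosis of at least tenths of a unit, so the vehicle cannot plausibly account for it. The added sodium is likewise negligible.

A second possibility is that the lipid adsorbs to tubing or disperses incompletely in protein-free buffer, which time controls would also miss. This could make the delivered concentration lower than 1 µM. It would affect a potency estimate, but would not create a fall in flow, and the observed direction is consistent with the known vasoconstrictor action of sphingosine-1-phosphate. It only means that the concentration should be described as nominal.

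Conductance therefore falls from 2.4/80 = 0.030 to 1.6/80 = 0.020 mL/min/mmHg. With no control drift to subtract, the change attributable to the lipid is a decrease of 0.010 mL/min/mmHg, or about 33%, at the end of a five-minute infusion of nominally 1 µM. This is equivalent to a 50% rise in coronary resistance.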